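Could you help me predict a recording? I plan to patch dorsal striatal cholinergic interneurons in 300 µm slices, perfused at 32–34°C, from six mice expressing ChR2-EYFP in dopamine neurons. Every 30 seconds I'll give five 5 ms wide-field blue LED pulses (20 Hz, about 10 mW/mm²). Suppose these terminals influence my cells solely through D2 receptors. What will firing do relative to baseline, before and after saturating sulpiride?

The electrode reports the spiking of cells that pace themselves, typically at a few hertz in warm slices. Dopamine released by the light train will activate their D2 receptors, which reduce the inward currents supporting pacemaking and can recruit potassium conductance. With other terminal actions excluded by the premise, there is no glutamatergic or D5-mediated excitation to add.

Light could conceivably change firing without ChR2 by warming the slice. However, each train delivers only 25 ms of illumination, or 0.25 mJ/mm². Even complete absorption within 300 µm, with no cooling, would give an average rise of roughly 0.2°C. Actual warming will be smaller and will dissipate between trains, whereas silencing these cells would plausibly require degrees. EYFP excitation generates no meaningful membrane current, and any photoelectric electrode artefact would be confined to around the pulses. Without dopamine release, firing should therefore continue essentially unchanged.

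A real pause could be hidden if a cell fires so slowly that its normal intervals exceed the inhibition, particularly after whole-cell dialysis. At a few hertz, however, a gap of several hundred milliseconds will be clear in stimulus-aligned sweeps, and cell-attached recording avoids dialysis.

Before sulpiride, each train should cause a pause or marked slowing, beginning during the train and lasting roughly half a second to a second, with recovery well before the next trial. A small intrinsic rebound may follow. In saturating sulpiride, firing should continue through the train at its prestimulus rate, with no pause, burst or rebound. Baseline firing itself should change little, rising slightly if the slice has appreciable dopamine tone.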